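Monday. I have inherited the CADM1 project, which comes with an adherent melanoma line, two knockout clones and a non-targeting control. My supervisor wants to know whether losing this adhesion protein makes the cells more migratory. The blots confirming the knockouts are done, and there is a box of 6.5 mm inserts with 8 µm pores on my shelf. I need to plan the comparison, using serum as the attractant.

If CADM1 holds cells back through their contacts, my controls must have those contacts when they first sense serum. Going directly from trypsin to the gradient would let them cross before reconnecting, and they could look just like knockouts. Seeding thinly would do the same. So I will let a crowded layer form on the membrane while it starves.

1. I will pilot density and settling time, looking for viable controls with α-catenin at their shared borders. The evidence for this approach is narrow, and I cannot assume that it carries over to CADM1 or my line.
2. I will detach the cells, wash out the serum and resuspend them in serum-free medium. It must contain no insulin or IGF1, as these can suppress junction formation.
3. Cell number is density times area. Starting at 120,000 cells/cm² on 0.33 cm², I need about 40,000 per insert, in 200 µL.
4. With 600 µL of serum-free medium underneath, I will leave the inserts for 12 hours. Going to 24 hours may widen a difference, provided the cells stay healthy.
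5. I will then fix spares to check the junctions and count anything that has already crossed.
6. I will lift the others, undisturbed, into wells containing 10% serum, keeping the top serum-free.
7. I will fix at about 6 hours if the line is fast, or 10–24 hours if it is slow, then swab the upper face, stain and count the underside.
8. Within each experiment, I will divide each clone's count by its matched control count.

As a check, I will run all genotypes dense and sparse, settled and unsettled, with equal total starvation. If contacts supply the restraint, sparse or unsettled controls should move towards knockout levels. I won't write "no effect" unless I have seen junctions in the controls.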